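When is a disabled protein really disabled? Two substitutions conventionally inactivate the motif by which proteins bind six related autophagy partners. Yet a mutant can lose one partner while keeping most others, possibly through neighbouring contacts. Its normal function then falsely suggests that binding is unnecessary. A customary inactivation may be only partial.

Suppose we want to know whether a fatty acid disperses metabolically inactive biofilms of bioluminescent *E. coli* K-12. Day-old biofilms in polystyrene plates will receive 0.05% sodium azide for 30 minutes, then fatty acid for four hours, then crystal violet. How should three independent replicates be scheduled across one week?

This schedule also rests on an unmeasured inactivation, and leftover activity can make a necessary process look dispensable. Azide corresponds to the substitutions, and continuing metabolism to the retained partners. All three replicates could agree, wrongly, that dispersal needs no cellular response.

Established *Salmonella* biofilms in dilute broth require about 6% (w/v) azide for two hours, which leaves their biomass intact. That makes 0.05% suspect for *E. coli*, whose requirement must be measured.

Give the first plate to a 0.5–10% titration, reading luminescence every 15 minutes overnight. Choose the lowest dose and shortest pretreatment that sustain background readings. Then run replicates on three separate days, maintaining azide throughout treatment. Weigh this poison in a hood and rinse it away before acidic staining steps. Each replicate needs azide-only wells to check attachment, and washout wells to test whether blocked dispersal returns.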